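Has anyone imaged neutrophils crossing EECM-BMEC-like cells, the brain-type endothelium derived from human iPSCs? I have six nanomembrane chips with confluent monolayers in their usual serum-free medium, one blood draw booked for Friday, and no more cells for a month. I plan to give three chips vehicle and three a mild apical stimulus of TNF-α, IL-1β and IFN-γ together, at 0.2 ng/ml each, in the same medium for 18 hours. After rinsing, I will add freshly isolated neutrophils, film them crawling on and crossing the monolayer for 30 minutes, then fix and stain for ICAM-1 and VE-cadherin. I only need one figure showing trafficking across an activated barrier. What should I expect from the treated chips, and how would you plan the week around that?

These cells are known to express adhesion molecules and support leukocyte interactions, so filming a crossing is plausible, although no particular precedent is vouched for here. The uncertain step is the condition of the monolayer after eighteen hours.

Too little stimulation is the obvious worry, since 0.2 ng/ml is well below customary single-cytokine doses. However, TNF-α and IL-1β act at picomolar concentrations, and IFN-γ amplifies their effects through a separate pathway. Loss to chip surfaces should be limited by the albumin usually present in serum-free supplements. Complete failure to activate therefore seems unlikely.

The same synergy can loosen junctions and kill endothelium. These cells face it overnight without serum survival factors, and going by limited experimental evidence, rather than deduction, they can be unusually sensitive to cytokines. A dose that is mild for serum-grown endothelium may leave them retracted or barely attached. Rinsing would then remove the weakened cells along with the cytokines.

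The neutrophils arrive next. Direct activation by leftover cytokine should be small after rinsing, but they could land on bare membrane or slip through existing holes. Surviving endothelium might still stain brightly for ICAM-1, and VE-cadherin would reveal the damage only after the chips and blood were spent.

The expectation at 0.2 ng/ml is thus strong activation with a substantial risk of gaps and cell loss. The damage threshold is uncertain, which argues against committing all three treated chips to that dose. One illustrative figure needs an intact, activated monolayer more than it needs triplicates.

The chips should stay on normal feeding until Thursday. Two then receive vehicle, two receive 0.01 ng/ml of each cytokine, one receives 0.05 and one receives 0.2, with starts staggered so that each is filmed at eighteen hours. On Friday, each is inspected by phase contrast after rinsing, and only continuous monolayers receive neutrophils. The figure should come from the lowest dose showing clear crawling and crossing, raised ICAM-1 and continuous VE-cadherin, most likely one of the two lower doses.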